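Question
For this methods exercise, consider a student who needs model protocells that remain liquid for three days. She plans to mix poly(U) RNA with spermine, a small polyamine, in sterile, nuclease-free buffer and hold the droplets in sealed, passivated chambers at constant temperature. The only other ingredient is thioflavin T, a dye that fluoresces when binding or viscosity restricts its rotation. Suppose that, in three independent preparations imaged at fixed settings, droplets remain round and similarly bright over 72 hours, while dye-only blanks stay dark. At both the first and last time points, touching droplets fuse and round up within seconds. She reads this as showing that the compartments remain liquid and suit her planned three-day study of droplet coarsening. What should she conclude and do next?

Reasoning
Roundness alone would be weak evidence, because a droplet can gel and keep its spherical shape. Steady thioflavin T brightness is also ambiguous, since dye bound to RNA may already be so restricted that further stiffening adds little signal. The dark blanks show only that free dye contributes little. If these were the only observations, hardening could have been missed.

Fusion tests the matter directly. The time taken to round up scales with viscosity multiplied by radius and divided by interfacial tension, and a gel would stall with a visible neck. Here, relaxation finishes within seconds at both ends of the experiment in three independent preparations. Three days is about 260,000 seconds, so even a severalfold slowing within that range would leave fusion thousands of times faster than the observation period. A solid phase that appeared and then vanished between the endpoints has no evident driver at constant temperature and composition.

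Slow chemistry deserves a brief look. There is no fuel to exhaust and no enzyme to alter charge, while sealing limits evaporation and sterile, nuclease-free conditions limit biological degradation. Some spontaneous RNA cleavage is possible, but extensive cleavage would tend to dissolve the droplets, which instead persist with similar brightness. As a matter of general knowledge, poly(U) forms little stable structure at ordinary temperatures, and there is no protein here to mature into fibrils. Continued liquidity is thus the expected behaviour.

Suitability for coarsening could still fail if droplets spread onto the chamber or could not merge on contact. The surfaces are passivated, however, and the droplets stay round and demonstrably fuse. Whether growth proceeds mainly by coalescence or by exchange of dissolved material, and how quickly, is what the planned study will investigate.

Her reading is well supported, with fusion providing the decisive evidence. She can confidently conclude that the compartments remain liquid for 72 hours under these conditions and begin the coarsening study as designed.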